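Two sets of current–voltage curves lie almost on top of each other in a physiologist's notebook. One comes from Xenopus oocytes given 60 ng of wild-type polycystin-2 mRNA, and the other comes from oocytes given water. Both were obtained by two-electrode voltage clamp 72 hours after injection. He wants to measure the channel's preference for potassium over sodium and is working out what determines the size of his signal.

The recorded current is I = I_background + N × P_open × i, where N counts surface channels, P_open is their open probability and i is the single-channel current. Overlapping curves show only that this product is too small to distinguish from background variation.

The F604P mutation boosts opening but changes the object being measured. Even its response to polycystin-1 can be opposite to wild type's.

That leaves raising N through dose and time. Dose alone falls short, since 90 ng remains undetectable at days 3–5. He should therefore inject about 90 ng and record on day 7, without added calcium, which reduces current. Slow growth of N is an unproven explanation, and the timing comes from one laboratory, so he should check several doses on days 5 and 7.

Because I_background can also grow with age, he needs same-age water controls and suppression by dominant-negative D643K co-injected at 1:1.

He can then exchange 100 mM NaCl for KCl and use the reversal potentials in P_K/P_Na = exp[F(E_K − E_Na)/RT]. A shift near +7 mV corresponds to about 1.3.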